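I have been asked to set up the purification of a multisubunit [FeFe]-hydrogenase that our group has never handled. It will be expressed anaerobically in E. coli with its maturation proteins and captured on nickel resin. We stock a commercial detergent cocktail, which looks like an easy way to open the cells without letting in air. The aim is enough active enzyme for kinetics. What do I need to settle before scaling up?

Lysis comes first, since a good band off the column won't tell me whether the enzyme survived. Caldanaerobacter HydABCD can be purified after B-PER treatment yet is almost inactive, and its hydrogen-oxidising dye activity is over fortyfold higher after sonication with DTT and FMN. On the other hand, single-subunit HydA1 and CpI do well in BugBuster when kept strictly anaerobic with dithionite. My complex could go either way, so I need a direct comparison.

I'll split a single pellet, which gives both halves the same expression and maturation. Both get nitrogen-saturated buffers, and I'll flush pellets, suspensions and extracts with argon.

The first half goes into 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, using 50 mL per 5 L of culture, with lysozyme and DNase I. I'll sonicate at 20% amplitude, alternating 5 seconds on and 5 seconds off, until I have 20 minutes of pulses in 40 minutes. I must resist simplifying the buffer, as the benefit for HydABCD comes with the complete procedure. The second half gets our cocktail exactly as I would use it at scale.

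After clearing both extracts, I'll measure hydrogen-dependent benzyl viologen reduction, subtract the rate in nitrogen-saturated buffer, and divide by the milligrams of protein assayed.

Dithionite deserves its own check. HydABCD comes out active without it, but HydA1 and CpI are said to fade faster when it is omitted, even with oxygen excluded. Once I've confirmed that our nickel resin tolerates it, I'll compare buffers with and without a fresh addition.

If the detergent half is clearly weaker, I'll scale up the entire sonication procedure. Otherwise I'll keep the cocktail and assay the eluate to confirm that activity survives the column.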